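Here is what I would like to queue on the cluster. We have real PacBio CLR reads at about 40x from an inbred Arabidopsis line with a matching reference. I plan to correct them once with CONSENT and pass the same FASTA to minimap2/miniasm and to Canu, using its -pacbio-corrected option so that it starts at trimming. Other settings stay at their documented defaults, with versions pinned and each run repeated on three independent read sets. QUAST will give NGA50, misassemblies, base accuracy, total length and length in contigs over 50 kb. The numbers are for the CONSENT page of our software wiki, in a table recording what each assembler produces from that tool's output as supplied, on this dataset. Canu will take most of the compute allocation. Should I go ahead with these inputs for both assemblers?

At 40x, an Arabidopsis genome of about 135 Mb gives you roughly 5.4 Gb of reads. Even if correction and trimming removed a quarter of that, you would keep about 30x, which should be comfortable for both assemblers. That assumes, though, that each assembler can use most of what CONSENT hands it. What if Canu cannot? Declaring the reads corrected makes it expect clean overlaps, so residual errors could lead it to trim or discard much more sequence and return a short, fragmented assembly, even where miniasm does well.

That would be a reason to change the inputs if you wanted the best possible genome or a ranking of the assemblers at their best. Canu should then get the raw reads and correct them itself. Your table, however, records what each program produces from CONSENT's output as supplied, on this dataset. A poor Canu assembly would be a valid and useful entry, and only this run can provide it, so the compute is justified.

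The inbred line and matching reference make the QUAST figures interpretable, your two length measures will expose missing or fragmented sequence, and three read sets will show whether the outcome repeats. Go ahead and give the same CONSENT FASTA to both assemblers as planned.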